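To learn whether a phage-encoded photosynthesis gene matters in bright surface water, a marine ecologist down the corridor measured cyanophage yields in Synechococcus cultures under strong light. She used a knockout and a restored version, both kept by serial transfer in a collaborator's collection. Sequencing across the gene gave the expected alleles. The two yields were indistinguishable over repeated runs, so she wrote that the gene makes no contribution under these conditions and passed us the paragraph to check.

Equal yields need a matched genetic background just as unequal yields do. During serial transfer, the knockout could have gained a compensating mutation, or the restored phage a harmful one. Either could hide a real effect in every run. Viral pairs from experienced hands can differ by a dozen or more protein changes despite correct target alleles, though the figure for cyanophages is uncertain.

We recommend whole-genome sequencing of the lysates she used, and of their parent if it survives. She should map the reads to one reference, verify the edit's ends, and catalogue small variants, large deletions, foreign DNA and unresolved regions. She should then compare the lysates, noting each variant's coding effect and its frequency, which is supporting reads divided by site depth.

If only the edit differs, she can report that it had no detectable effect here. If more differs, she needs a resequenced pair rebuilt from one clone, or independent knockouts tested against several intact strains. Her paragraph can currently claim similar yields, with only the target verified and other mutations not ruled out.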